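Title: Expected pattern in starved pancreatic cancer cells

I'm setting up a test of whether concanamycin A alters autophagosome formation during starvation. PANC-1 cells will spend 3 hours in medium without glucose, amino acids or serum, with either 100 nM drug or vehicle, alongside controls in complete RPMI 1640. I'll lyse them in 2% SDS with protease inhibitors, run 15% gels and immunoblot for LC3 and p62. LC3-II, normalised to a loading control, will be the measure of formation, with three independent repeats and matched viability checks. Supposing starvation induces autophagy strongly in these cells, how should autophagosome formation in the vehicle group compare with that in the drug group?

I first need to ask what sets the amount of LC3-II at three hours. It is made as autophagosomes form, and the portion inside them is destroyed after fusion with lysosomes. Concanamycin A inhibits the V-ATPase, and 100 nM should largely stop lysosomal acidification and degradation. So the drug group retains LC3-II that the vehicle group keeps destroying.

Is that difference big enough to matter? With strong induction, autophagosomes turn over in roughly tens of minutes, so three hours allows several rounds. Starved vehicle cells could show a modest band, even weaker than that of fed cells, while forming autophagosomes rapidly. Identical formation rates could easily give a severalfold difference in LC3-II, and neither a loading control nor a viability check would correct it.

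I also wonder whether the drug really changes formation, since V-ATPase inhibition can reduce mTORC1 signalling. That could matter in complete medium, but these starved cells should already have mTORC1 largely switched off. I would expect any additional effect to be small beside the block in degradation.

I therefore expect formation to be broadly similar in the two starved groups, while LC3-II will be much lower with vehicle. Reading that as less formation with vehicle, or stimulation by the drug, would be wrong. I would also expect p62 to fall with vehicle and be preserved with drug. The LC3-II difference between drug and vehicle estimates flux, and comparing that difference in starved and fed cells tests induction by starvation. To test whether concanamycin itself alters formation, I would count early WIPI2 or ATG16L1 puncta over time, ideally following their appearance rate in live cells, because this blot alone cannot separate formation from clearance.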